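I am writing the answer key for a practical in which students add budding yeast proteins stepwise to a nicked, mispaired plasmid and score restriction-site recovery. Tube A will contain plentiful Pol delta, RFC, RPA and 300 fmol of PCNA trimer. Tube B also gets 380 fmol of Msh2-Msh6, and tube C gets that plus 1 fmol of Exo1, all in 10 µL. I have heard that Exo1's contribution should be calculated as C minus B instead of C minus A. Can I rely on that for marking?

C minus A will shortchange Exo1. Expect displacement product in A, with one fragment slowed by its flap, almost nothing in B, where Msh2-Msh6 suppresses displacement, and mature product in C.

B is the best baseline to start from, though I would want it to pass a rehearsal with your stocks. Run A, B, and B with about 2 pmol of PCNA, all without nuclease, and read band position as well as intensity. If product shows up, drops out and reappears, put C minus B in the key, with total cut DNA and mature product reported separately.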